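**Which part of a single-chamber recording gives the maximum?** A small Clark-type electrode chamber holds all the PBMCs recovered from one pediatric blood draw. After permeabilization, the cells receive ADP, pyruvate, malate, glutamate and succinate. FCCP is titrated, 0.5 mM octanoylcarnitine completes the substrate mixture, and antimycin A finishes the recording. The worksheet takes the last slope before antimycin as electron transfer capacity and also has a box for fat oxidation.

**Use the earlier slope.** Take the stable, optimally uncoupled rate preceding octanoylcarnitine and subtract the antimycin-resistant rate. Octanoylcarnitine can slow uncoupled respiration in these cells, whichever sensor records it, so the worksheet risks underreporting capacity.

**Leave the fat oxidation box empty.** An addition this late cannot measure it, and a shallower slope does not demonstrate a metabolic defect in the child.

**Choose the endpoint before the next draw.** For electron transfer capacity, omit octanoylcarnitine. For fat oxidation, start with coupled cells, ADP and 0.1 mM malate, and record the slope. Add octanoylcarnitine, then cytochrome c, and report the increase over that initial rate. Run both protocols whenever cells allow.

**Validate any combined protocol.** If one chamber must provide both values, measure fat oxidation first, then add the remaining substrates and FCCP. Using more plentiful samples, check that uncoupled rate in a few paired runs with and without octanoylcarnitine.

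**Check any apparent drop.** Its typical size and mechanism are unknown. Compare slopes close to the injection against a vehicle run to distinguish inhibition from drift.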